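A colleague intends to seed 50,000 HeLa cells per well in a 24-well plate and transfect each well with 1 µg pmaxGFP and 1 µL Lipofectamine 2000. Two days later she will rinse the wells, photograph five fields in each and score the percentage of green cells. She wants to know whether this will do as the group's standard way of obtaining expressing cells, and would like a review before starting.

A quick score would blame a low percentage on poor delivery and miss the cells that went down the aspirator. These conditions can kill more than half of a HeLa culture in two days, and caspase-dependent apoptosis accounts for much of the loss.

The most useful change is to block that apoptosis with the pan-caspase inhibitor Q-VD-OPh. She should put 1 µL of a 50 mM DMSO stock into each 500 µL of medium, giving 100 µM, and wait 20 minutes before adding complexes. Any fresh medium before the photographs needs the same dose. The green fraction under the microscope can roughly triple, although that would not prove that more DNA got in, since transfected cells may just be staying alive.

She should also run untransfected wells and transfected wells with 0.2% DMSO. For the final count, she should combine floating and attached cells, measure dye exclusion and fluorescence, and report living green cells per well.

The protocol should go ahead with the inhibitor written in for the full 48 hours.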